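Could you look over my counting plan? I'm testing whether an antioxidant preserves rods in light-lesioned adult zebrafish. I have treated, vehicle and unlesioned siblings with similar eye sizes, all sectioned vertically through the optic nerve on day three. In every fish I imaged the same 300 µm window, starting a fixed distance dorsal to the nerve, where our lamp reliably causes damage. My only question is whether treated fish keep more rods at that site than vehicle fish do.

Count rods in your existing window, keeping its position identical across groups. The nerve's ventral location causes trouble when it is used to divide the retina into halves, because central damage then gets labeled dorsal. You are comparing one site between treatments, so nothing is assigned to a half, and the nerve is a good, reproducible anchor.

Count blind to treatment, average the sections within each fish, and express the counts as percentages of the unlesioned mean. Compare treated with vehicle fish, and report rod survival at your stated distance dorsal to the nerve.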